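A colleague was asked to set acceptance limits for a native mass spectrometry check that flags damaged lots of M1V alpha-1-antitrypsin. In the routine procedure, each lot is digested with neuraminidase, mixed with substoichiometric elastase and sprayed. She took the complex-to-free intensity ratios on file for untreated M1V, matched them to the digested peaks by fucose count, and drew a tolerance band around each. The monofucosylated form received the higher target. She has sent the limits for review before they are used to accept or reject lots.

These limits could reject good lots, because the fucosylated target is too high relative to its partner. Matching by fucose count assumes that a sugar that survives digestion keeps its effect. In M1V, desialylation abolishes the fucose advantage. The likely explanation, inferred from simulations, is that core fucose positions the glycan's sialylated tips near the reactive center loop.

She should rebuild the limits from a sound lot, assaying untreated and fully desialylated aliquots with the same elastase dose in at least three independent experiments. For peaks differing only by one fucose (146 Da), she should calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated).

If the digested F and its uncertainty lie within assay tolerance of one, both forms get a single target measured on digested material. If F stays high, she should look for overlapping adducts and leftover sialic acid, which at 291 Da mimics two fucoses. Separate targets remain appropriate for untreated M1V. Any other variant or inhibitor needs its own comparison, since some glycan effects survive digestion.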